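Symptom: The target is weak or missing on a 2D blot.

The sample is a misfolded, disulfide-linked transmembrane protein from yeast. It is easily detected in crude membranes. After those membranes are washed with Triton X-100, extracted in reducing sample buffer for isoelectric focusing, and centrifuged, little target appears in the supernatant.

This pattern can develop when Triton enlarges membrane-embedded aggregates so that they resist extraction and sediment during clarification. Prepare fresh membranes without detergent, and either omit washing or use plain lysis buffer. Dissolve them directly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. The effect is documented for few proteins, so confirm recovery by blotting matched proportions of extract and SDS/DTT-boiled residue. Material already made resistant can still be analyzed by reducing SDS-PAGE.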